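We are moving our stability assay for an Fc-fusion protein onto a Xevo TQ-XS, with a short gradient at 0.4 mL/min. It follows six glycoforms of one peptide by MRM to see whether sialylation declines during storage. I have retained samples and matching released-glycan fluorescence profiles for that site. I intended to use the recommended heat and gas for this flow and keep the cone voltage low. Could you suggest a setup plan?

Optimize desolvation temperature, desolvation gas and capillary voltage together against measured sialic acid loss. On StepWave instruments, spraying and drying can break glycopeptides regardless of cone setting, so neither a low cone voltage nor a flat ramp protects you.

Score each injection as F = D/(D + P). Here P is the sialylated parent's area, and D is the area of the form one sialic acid smaller at that same retention time. Make sure your short gradient resolves the genuine degradation product, or use a pure standard. Try m/z 138 for detection.

Build a factorial with repeated center points near 400 °C, 400 L/h and 3 kV. Fit F and parent signal, and take the least fragmenting region with usable sensitivity. Your flow may demand extra gas, so remeasure F whenever you add it. The evidence is confined to one peptide on the TQ-S, so check cone and offset too before tuning them for signal.

Afterward, calculate k = reference fraction/MRM fraction for each glycoform and convert areas A to kA/Σ(kA). Confirm on other retained samples that sialylation does not read low.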